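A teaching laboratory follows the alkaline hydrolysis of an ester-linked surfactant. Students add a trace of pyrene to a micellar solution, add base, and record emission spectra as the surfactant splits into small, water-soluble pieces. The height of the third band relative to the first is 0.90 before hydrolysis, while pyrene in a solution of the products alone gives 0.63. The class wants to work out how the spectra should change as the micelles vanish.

Each spectrum sums emission from micellar and aqueous pyrene. If w is the micellar share of first-band intensity, then R = I_III/I_I = 0.90w + 0.63(1 − w). Losing micelles lowers w, so R falls.

That direction requires a starting environment less polar than the final one. Pyrene end-labelled poly(ester amide) particles break this condition, starting water-like and rising on degradation. Here, free pyrene starts well above the product value, so the conventional reading holds. Plot R against time and interpret its approach to 0.63 as micelle loss, remembering that w weights emission rather than surfactant mass.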